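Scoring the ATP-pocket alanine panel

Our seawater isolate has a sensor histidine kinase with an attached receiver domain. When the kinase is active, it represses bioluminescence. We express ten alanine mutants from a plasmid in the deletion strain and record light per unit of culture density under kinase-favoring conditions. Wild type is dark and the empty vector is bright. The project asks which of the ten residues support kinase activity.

1. Enter every dark mutant as unresolved. A severely weakened kinase can still repress light completely, and no Western blot or additional plate will show that weakness.
2. Blot the bright mutants, since missing receptor also gives light.
3. Purify the variants, dark ones first, because their calls depend on measuring autophosphorylation. Include wild type and a phosphoacceptor histidine-to-alanine negative control. Give all proteins the receiver aspartate-to-alanine change so phosphate cannot move onward.
4. Incubate equal amounts with [γ-32P]ATP at least three separate times. Sample within the wild-type linear range, before slow mutants catch up.
5. After SDS-PAGE, divide background-subtracted autoradiograph signal by Coomassie signal to correct for loading. Express each slope against time as a fraction of wild type's.
6. Apply an arbitrary cutoff of one half, provided it falls outside wild-type preparation scatter. A confidence interval wholly below it marks an important residue, even in a dark mutant. Check such proteins for aggregation, which also lowers labeling.
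7. Reserve "unimportant under these conditions" for dark mutants clearly above the cutoff, since that call needs both assays. Leave the rest unresolved.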